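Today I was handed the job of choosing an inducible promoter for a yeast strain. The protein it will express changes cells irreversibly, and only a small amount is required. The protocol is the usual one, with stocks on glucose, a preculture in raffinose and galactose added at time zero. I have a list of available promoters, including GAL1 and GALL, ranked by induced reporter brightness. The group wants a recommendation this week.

Above all, I need to measure each promoter's uninduced output in raffinose, where the cells will be waiting. I'll use verified single-copy integrations and a stable fluorescent protein, since a degron would erase the faint signal I'm looking for. At steady state, I'll subtract reporter-free cells in matching medium and divide by the corrected signal from fully induced GAL1. I'll read glucose cultures too, remembering that Mig1 masks differences there.

The brightness list can't answer this question. It invites me to pick GALL, which gives about one-fiftieth of GAL1's output, yet GALL is the leakier of the two in raffinose. Its truncation probably disables full Gal80 repression by breaking up two adjacent Gal4 sites.

My provisional recommendation is therefore full-length GAL1, with a shorter pulse or destabilized protein if needed. I'll check speed and uniformity separately with a short-lived reporter.

Dark cells can still undergo rare irreversible events, so I'll count affected cells in the final strain after preculture and in an uninduced endpoint sample. Too many would mean less time in raffinose or a second control on activity.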